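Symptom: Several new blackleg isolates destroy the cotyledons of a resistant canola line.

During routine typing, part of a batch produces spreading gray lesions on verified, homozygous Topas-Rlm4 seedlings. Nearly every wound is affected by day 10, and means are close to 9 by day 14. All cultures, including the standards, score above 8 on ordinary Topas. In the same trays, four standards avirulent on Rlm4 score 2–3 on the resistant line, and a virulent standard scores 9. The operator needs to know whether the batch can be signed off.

Likely cause: The new isolates are virulent on Rlm4, and the assay is working.

What to rule out: A host that expresses its resistance gene poorly can develop severe lesions with certain avirulent isolates. Suspect this when the differential has a weak or untested background, particularly if only one avirulent standard supports it. Such scores have to be confirmed with the same gene in a stronger background. Here the gene is already in Topas, and four separate standards show that it is strongly expressed. The lesions also show neither delayed collapse nor a mixture of reaction types.

Action: Apply the normal cutoff set from the standards. Assign virulence on Rlm4 to each isolate whose disease on the differential approaches its disease on ordinary Topas. File the control values and both readings with the calls, then sign off the batch. Growing another host line would cost weeks without resolving any open question.

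Reporting: State that the finding concerns these isolates on seedlings. Stem canker and yield loss in commercial crops must be assessed separately.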